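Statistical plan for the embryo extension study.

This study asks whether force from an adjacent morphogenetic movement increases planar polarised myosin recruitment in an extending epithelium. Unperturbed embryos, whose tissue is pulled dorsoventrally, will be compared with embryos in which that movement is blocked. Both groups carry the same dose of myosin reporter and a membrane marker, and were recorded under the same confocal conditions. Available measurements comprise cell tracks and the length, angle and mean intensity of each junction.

**Primary outcomes.** Recruitment will be assessed from each cell's unprojected polarity amplitude, A, and its rate of change. Scores referenced to a body axis are unsuitable here, because the force under study can rotate myosin-rich junctions onto that axis and increase the score at constant enrichment.

**Staging and geometry.** Recordings will be registered to extension onset and validated against a developmental landmark independent of the perturbation. Time courses of cell elongation, cell orientation and junction orientation will identify periods when projection is potentially confounded.

**Calculation.** The model I(θ) = m + a·cos2θ + b·sin2θ will be fitted per cell and time point, where I is mean junction intensity and θ is the angle to the anteroposterior axis. Amplitude is defined as A = √(a² + b²). It must be computed before aggregation, since averaging coefficients would penalise whichever group has more scattered orientations.

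**Comparison.** The embryo is the unit of replication. We will estimate group differences in A, dA/dt and mean junctional density over time, each with a confidence interval. Since noise biases A upwards, a floor will be obtained for each group by randomly reassigning intensities among the junctions of each cell.

**Alignment.** The offset of enriched junctions from the dorsoventral axis, δ = ½·atan2(−b, −a), will be analysed separately as an absolute value. The projection A·cos2δ will be reported to describe how much polarity lies along the axis.

**Interpretation.** Larger or faster-growing A in pulled tissue will support recruitment. A difference confined to |δ| and the projection will support reorientation. A non-significant result will not be presented as proof that mechanosensitivity is absent.

**Local verification.** The literature on this response is inconsistent, so we will relate elongation rate to intensity change on junctions lying along the force. Stretch-induced enrichment predicts density gains exceeding those of stage-matched unstretched junctions. Equal density despite elongation would suggest compensation for dilution.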